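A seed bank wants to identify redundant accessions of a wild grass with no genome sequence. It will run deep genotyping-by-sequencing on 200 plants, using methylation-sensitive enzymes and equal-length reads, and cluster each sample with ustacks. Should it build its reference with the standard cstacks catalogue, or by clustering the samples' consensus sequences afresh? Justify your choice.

Model answer: Repeats are an obvious worry in a grass, but these enzymes favour low-copy DNA. More important is that a verdict of "no difference" will rest on whatever survives an automated merge. When a merge discards records unannounced, the differences they carried vanish too.

The cstacks program can lose most shared tags, particularly at high depth. One unproven explanation is that sequencing errors make deep loci look repetitive. With fewer markers, closely related but distinct accessions could be declared redundant.

The bank should therefore cluster afresh. It should pool the consensus sequences under unique, sample-labelled names and rerun ustacks with `-m 1`, since each record stands for a whole locus. For variable material, `-M 2 -N 4` is a reasonable start. Tags present in half the plants are retained and checked against a cstacks run, as the gain varies with species and software version. Two alleles kept as separate references would also conceal SNPs, so before aligning any reads, the bank should use blastn to reduce each group of tags with at least 98% identity to one.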